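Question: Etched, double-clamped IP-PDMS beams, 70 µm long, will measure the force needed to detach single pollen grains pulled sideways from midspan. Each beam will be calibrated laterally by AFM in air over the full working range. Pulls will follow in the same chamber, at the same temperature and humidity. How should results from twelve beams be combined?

Model answer: Variation between prints is the obvious concern, but each beam has its own calibration.

A stiffness measured in one setting can fail in another, especially in a fine, anchored span whose internal tension may change. Slender IP-PDMS beams can soften about sixfold when submerged, possibly because shrinkage tension relaxes, so dry values exaggerate forces measured in culture medium. That error requires a move into liquid. These beams are calibrated and used in the same air, so the dry measurement describes the very spring that the pollen pulls on.

Convert each deflection at detachment using that beam's measured curve, as it stands. Average the grains tested on each beam, then report the mean and spread of the twelve beam averages, together with the temperature and humidity.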